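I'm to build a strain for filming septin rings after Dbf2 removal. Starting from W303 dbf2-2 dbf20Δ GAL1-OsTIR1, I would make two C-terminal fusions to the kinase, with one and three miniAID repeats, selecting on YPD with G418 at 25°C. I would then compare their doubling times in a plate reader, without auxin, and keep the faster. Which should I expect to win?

This comparison assumes that a dormant attachment costs little, and that less of it costs less. Yet an attachment changes a protein's physical behaviour whether or not it is doing its intended job. A kinesin motor towing long DNA can show longer runs despite negligible drag, probably because it diffuses away slowly and rebinds. The mechanism won't be the same here, but I shouldn't take a passenger's innocence for granted.

My passenger rides on a temperature-sensitive kinase, and deleting DBF20 has removed the reserve. The degron probably pushes the remaining activity below the minimum for life. Any colonies I put in the reader would be suspect, so I might end up ranking mistargeted clones or suppressors.

Neither wins. It is known for this background that both lengths are lethal without auxin or OsTIR1 induction. I'll drop the race and first cross in CDC14-TAB6-1, the dominant allele that frees Cdc14 more readily downstream of Dbf2. After confirming it by sequencing, I'll add 3×miniAID at 25°C. This gives efficient growth while galactose plus auxin still halts proliferation. The untagged strain that I film alongside must carry the bypass too.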